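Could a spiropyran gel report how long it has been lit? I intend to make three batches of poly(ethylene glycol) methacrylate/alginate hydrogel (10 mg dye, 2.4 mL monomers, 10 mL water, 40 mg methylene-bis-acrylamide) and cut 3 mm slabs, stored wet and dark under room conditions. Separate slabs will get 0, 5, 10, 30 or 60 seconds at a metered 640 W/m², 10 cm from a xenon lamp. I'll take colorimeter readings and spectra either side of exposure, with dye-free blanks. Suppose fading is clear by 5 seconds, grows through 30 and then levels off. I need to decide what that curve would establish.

Fading makes sense to me, because a watery gel can stabilise coloured merocyanine in the dark, and visible light closes it to colourless spiropyran. Could lamp heat imitate that? The slab receives 0.064 W/cm², or about 3.8 J/cm² in a minute, against a heat capacity of roughly 1.2 J/cm² per degree. Even complete absorption without cooling gives only about 3 °C, and 0.3 °C at five seconds, when fading is already clear. That is too little to explain it.

Next I'll compare photons with dye. Roughly 2 mM dye over 3 mm gives 0.7 µmol/cm², while the lamp supplies roughly 0.3 µmol of photons per cm² each second. With only some absorbed and only some of those causing switching, running down the coloured form over tens of seconds is reasonable. The plateau is probably depletion or a photostationary balance.

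I also wonder about colour returning before measurement. Dark recovery at room temperature usually takes minutes to hours, so prompt readings at a fixed delay should lose little. The zero-second slabs will reveal any fading caused by the measurement itself.

I'd take the curve as establishing a light-driven exposure indicator that responds by five seconds and distinguishes durations up to about 30 seconds under this lamp, at this irradiance and thickness. Beyond that, it reports only that exposure lasted at least about 30 seconds. Other intensities or spectra would need their own calibration, and how long the record lasts remains to be measured.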